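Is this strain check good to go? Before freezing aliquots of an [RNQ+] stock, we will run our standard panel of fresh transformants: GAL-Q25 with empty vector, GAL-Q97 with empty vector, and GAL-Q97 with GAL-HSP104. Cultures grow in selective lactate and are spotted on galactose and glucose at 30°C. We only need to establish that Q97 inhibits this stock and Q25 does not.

Best answer: One of your rows switches on a rescuer at the same instant as a fast-acting harmful protein. Rescue that takes time gets understated in such a design. Hsp104 can give mere scattered colonies when spotted from lactate, although it gives even growth after a galactose preculture, probably because Rnq1 seeds take time to disappear.

That may well happen on your plate, but it can only mislead a decision that depends on rescue. Yours rests on the two empty-vector rows, and neither contains an induced suppressor. Whether the third row is patchy or confluent, their comparison is unchanged.

Run it as written, with equal starting densities and tenfold dilutions. If both vector strains grow alike on glucose, and Q25 grows well on galactose while Q97 is strongly inhibited, freeze your aliquots.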